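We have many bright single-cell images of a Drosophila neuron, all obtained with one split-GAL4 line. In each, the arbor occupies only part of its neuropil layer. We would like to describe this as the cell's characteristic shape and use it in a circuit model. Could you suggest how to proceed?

Confirm the shape outside that line first. A driver can apparently truncate the arbors it labels, so bright, repeated examples may share one defect. Evidence for this is limited, so check directly. Compare arbor width divided by layer width for known types in your line and in others. Shortening across several types only in yours implicates it. Then find your neuron with an independent driver or electron microscopy from another genotype, matching soma, tract and other arbors, and use the extent found there. Until then, call the coverage line-specific and model both partial and full innervation.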